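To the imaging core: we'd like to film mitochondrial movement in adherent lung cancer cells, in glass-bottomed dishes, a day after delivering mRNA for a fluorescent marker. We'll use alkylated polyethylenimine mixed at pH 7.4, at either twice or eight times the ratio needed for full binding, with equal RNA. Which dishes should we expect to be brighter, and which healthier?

They may be different dishes. One recipe sits close to the minimum for binding, and a carrier that has captured all its cargo may still be too scarce to prevent clumping. Heavy clumps probably collect on the cells beneath, giving them more cargo and more injury.

Your leaner mixture could therefore give brilliant labelling in damaged cells, and you might film stressed mitochondria as your baseline.

With these polymers, a low ratio can be more potent and more toxic than a much higher one, even when encapsulation is nearly complete and zeta potential exceeds +40 mV. Please size both mixtures after your usual complexation time before booking. If the lean one approaches a micron, make it again at pH 5.4, keeping the amounts fixed and adding buffer-only and polymer-only dishes. Shrinkage with restored viability would point to aggregation. Bring us a dispersed preparation that the cells tolerate.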